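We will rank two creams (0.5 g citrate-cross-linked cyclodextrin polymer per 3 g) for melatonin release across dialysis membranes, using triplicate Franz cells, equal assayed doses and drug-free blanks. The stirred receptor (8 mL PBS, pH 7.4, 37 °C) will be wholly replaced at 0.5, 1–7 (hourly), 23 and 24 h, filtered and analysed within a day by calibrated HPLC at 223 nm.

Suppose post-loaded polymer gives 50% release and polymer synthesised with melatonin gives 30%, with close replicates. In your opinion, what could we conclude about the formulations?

Let's start with what the detector sees: material that crosses the membrane, passes the filter and absorbs at 223 nm at melatonin's retention time. That wavelength is not very selective, so could citrate, polymer fragments or cream ingredients supply the signal? They would need to co-elute and account for about 40% of the higher result to create our gap, and the drug-free blanks would reveal that. Those blanks would miss melatonin by-products formed during synthesis, but any reaching the receptor would inflate the lower result, narrowing the gap.

Next, we should ask whether the polymer synthesised with melatonin simply contains less intact drug, since citrate cross-linking normally involves heat and acid. That would matter if we had dosed by the amount added to the reaction. We have matched assayed doses, however, so as long as that assay measures intact melatonin, losses during synthesis are already accounted for.

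Finally, what would we see if the creams really released alike? With the same membrane, dose and sampling, we would get matching curves. A slow membrane or accumulation in the receptor during the 7 to 23 h interval could hold both back, but would tend to compress a difference. Melatonin dissolves at very roughly 1 mg/mL, giving us milligrams of capacity at each replacement, and the final hourly sample will help show whether release is still continuing.

We can therefore conclude that the post-loaded cream releases more melatonin over 24 h under these conditions, by 20 percentage points or about 1.7-fold. The cream made with melatonin present during synthesis retains more, which is consistent with stronger entrapment in the network. The ranking stands, although it does not establish that mechanism, show that the remainder will eventually be released, or tell us which cream delivers more through skin.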